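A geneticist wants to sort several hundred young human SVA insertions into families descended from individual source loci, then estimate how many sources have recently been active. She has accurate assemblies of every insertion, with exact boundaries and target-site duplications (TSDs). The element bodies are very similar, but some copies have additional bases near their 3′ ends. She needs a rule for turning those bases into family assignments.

Each insertion is a reverse-transcribed copy of a parent's RNA. At the parent locus, the order is SVA, tail, downstream TSD, flank. The family rule follows from that order.

First, RNA extending beyond the tail picks up the parent's TSD before anything else. A transduction may therefore be only that TSD, as little as about 9 bp. Integration adds a different TSD pair around the whole copy. A 30 bp floor would erase these family links.

Second, k bases match by chance about N/4^k times among N positions. Nine bases give over ten thousand matches genome-wide, but about 0.0004 at the positions directly following 100 candidate parents' tails. So shortlist parents by subfamily and shared variants, align with flanks, and require the match there. A-rich sequence makes this estimate optimistic, so check unrelated SVA flanks.

Third, siblings inherit the same flank, so requiring unique mapping removes families already represented in the reference. Copies reveal themselves by a following poly(A) tail, or by sharing one TSD pair with an SVA. Exclude those hits as origins, and group insertions by the original locus that remains.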